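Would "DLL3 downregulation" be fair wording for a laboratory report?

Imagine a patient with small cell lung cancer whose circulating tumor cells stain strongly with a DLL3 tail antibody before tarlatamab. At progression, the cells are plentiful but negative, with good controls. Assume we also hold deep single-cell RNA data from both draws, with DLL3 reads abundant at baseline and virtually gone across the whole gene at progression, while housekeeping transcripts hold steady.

Most people would compare the positive fractions and call the drop downregulation, and here that is right. Tail staining can mislead when abundant negative cells accompany a response, probably reflecting transcripts spliced to lose tail recognition while keeping tarlatamab's extracellular site. That would require DLL3 transcripts, and yours have virtually disappeared along with a previously clear stain. An extracellular antibody is unnecessary.

Give DLL3-positive tumor cells over total tumor cells for each draw, attach the RNA findings, and report DLL3 downregulation in the sampled cells at progression.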